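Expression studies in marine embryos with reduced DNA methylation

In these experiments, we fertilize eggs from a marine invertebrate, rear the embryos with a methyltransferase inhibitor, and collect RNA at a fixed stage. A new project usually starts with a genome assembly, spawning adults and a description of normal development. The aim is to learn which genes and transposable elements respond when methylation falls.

Compare several inhibitors in your own species and stage, and design around the loss you measure. Borrowing a mammalian drug and demanding a halving can select for toxicity. Decitabine can block cleavage, 5-azacytidine can damage embryos without demethylating them, and zebularine may remove only a few percent.

1. Verify that the species has CpG methylation. Some animals encode DNMT1 without it, and this procedure does not apply to them.

2. Run the compounds together with matched solvent controls. Include zebularine (10, 25, 50 and 100 µM), which is usable in Owenia but toxic in Nematostella. Also include GSK-3484862 (about 5 µM), which removes most methylation in Nematostella without visible defects but still needs testing in annelids.

3. Score first cleavage, gastrulation, survival, size and gut, plus ciliary band, apical organ and chaetae where present. Separate arrested or disorganized embryos from patterned but immature larvae, because the latter can be acceptable.

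4. Perform shallow enzymatic methyl sequencing with conversion controls on at least three independent crosses, since defects do not prove demethylation. Divide methylated CpG calls by all CpG calls. Report control minus treated for each pair, both absolutely and relative to the control.

5. Pick the lowest dose that reproducibly demethylates while preserving gastrulation and the body plan. Insisting on large losses or perfect larvae may exclude your only workable treatment.

6. Plan roughly 8(s/d)² + 2 crosses for 80% power, where s is the standard deviation of paired differences and d is the expected loss.

7. Confirm global loss in the main experiment. Analogs cause scattered loss, so an effective treatment may yield no significant differentially methylated regions.

8. Check that responding loci were methylated in controls, and otherwise suspect indirect or off-target effects. Quantify transposable elements, separating intergenic copies from those that could reflect host gene transcription.

9. Obtain independent evidence, such as genetic disruption, before attributing expression changes to demethylation. Even an effective drug can be toxic.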